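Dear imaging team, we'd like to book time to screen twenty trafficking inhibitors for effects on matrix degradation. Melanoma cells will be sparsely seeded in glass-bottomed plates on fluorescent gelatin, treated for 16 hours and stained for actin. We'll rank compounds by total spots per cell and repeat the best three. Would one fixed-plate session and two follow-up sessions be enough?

Before we book, consider that your shortlist rests on a figure with two ingredients. An effect confined to one gets scaled down by the other. Cell biologists meet this when testing whether rest protects against stress: their "cycling" group includes cells that enter rest after treatment and survive well, which narrows the apparent benefit.

In your plates, unaffected spots under cells could disguise a compound that nearly abolishes spots elsewhere. It might rank below a weak general inhibitor, and no amount of follow-up on the top three would recover it.

Degradation away from cells can change much more than degradation beneath them, probably because it depends on protease released in vesicles. Please keep densities matched and add coated wells without cells to estimate false spots. We'll mask the actin and supply two rankings, underlying spots per degrading cell and distant spots per cell-free area, so that you can shortlist from both. Keep your three sessions as independent experiments, and add an overnight live booking. We'll track shortlisted treatments and vehicle on the same gelatin, every 10 minutes for 16 hours, to see whether fewer distant spots could simply mean less movement.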